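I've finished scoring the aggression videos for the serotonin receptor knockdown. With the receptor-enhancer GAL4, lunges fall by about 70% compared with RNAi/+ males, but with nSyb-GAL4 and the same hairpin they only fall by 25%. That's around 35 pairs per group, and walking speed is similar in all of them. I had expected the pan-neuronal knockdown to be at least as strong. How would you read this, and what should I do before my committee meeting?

My best bet is that nSyb-GAL4 is weaker in the relevant neurons, since broader expression needn't mean stronger knockdown. However, you haven't mentioned GAL4/+ controls. An extra copy of a gene's own enhancer can sometimes disrupt one behaviour while sparing others, so the driver alone might lower lunging despite normal walking. The receptor could also have opposing effects in different neurons, or the enhancer might act outside neurons.

Before the meeting, prioritise both GAL4/+ controls in a matched background, run alongside the knockdowns and RNAi/+. If the enhancer driver alone lowers lunging, measure the knockdown against that baseline and plan a repeat with an unrelated driver covering those neurons. Also start nSyb with UAS-Dicer-2, with its own control. A larger drop would support weak knockdown. A second, non-overlapping hairpin and elav-GAL80 with the enhancer driver, if it's harmless alone, can be proposed as tests of specificity and neuronal origin.

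Show individual pairs and bootstrap confidence intervals, because lunge counts are skewed and the 25% drop may be indistinguishable from zero.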